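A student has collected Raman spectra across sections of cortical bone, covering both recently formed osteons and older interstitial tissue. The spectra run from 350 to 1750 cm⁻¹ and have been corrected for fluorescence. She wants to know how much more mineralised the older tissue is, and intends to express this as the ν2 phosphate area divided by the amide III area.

**Question 1. Why can she not simply integrate the ν2 band?**

Part of it is not mineral. The organic matrix adds a shoulder near 393 cm⁻¹, covering about 380–410 cm⁻¹. Counting it raises the ratio, proportionally most in the young osteons. Starting the baseline on the shoulder makes the opposite error and cuts away real phosphate. Even a narrow window retains some organic signal.

**Question 2. How should she obtain the phosphate area?**

She should fit the shoulder separately and leave it out of the total.

1. Extract 375–500 cm⁻¹. Remove any remaining background with a line anchored near 370–378 and 495–505 cm⁻¹, clear of the shoulder and the organic band at 520–545 cm⁻¹.
2. Fit the mean spectrum with five non-negative Gaussians. Confine the organic one to about 388–397 cm⁻¹. Start four phosphate components near 420, 430, 450 and 460 cm⁻¹, limiting their widths so they cannot cover the shoulder. Adjust these settings as needed.
3. Fit every spectrum with centres and widths kept near those of the mean.
4. Calculate each phosphate area as 1.0645 × height × full width at half maximum. Add the four, without interpreting them individually, and divide by amide III.

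**Question 3. How will she know whether to trust the answer?**

Residuals should be featureless at 380–410 cm⁻¹, the sum should survive changes in starting values, and the organic area should follow amide III. The method rests on few specimens and lacks independent calibration, so controls are worthwhile. Hypochlorite-deproteinised bone should need only four Gaussians, while EDTA-demineralised bone reveals the shoulder's shape. She should also record the ν1 width, since relative ν2 area grows as crystallinity falls. If the fits are unstable, she can integrate 410–460 cm⁻¹ above the same baseline and state that some organic bias remains.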